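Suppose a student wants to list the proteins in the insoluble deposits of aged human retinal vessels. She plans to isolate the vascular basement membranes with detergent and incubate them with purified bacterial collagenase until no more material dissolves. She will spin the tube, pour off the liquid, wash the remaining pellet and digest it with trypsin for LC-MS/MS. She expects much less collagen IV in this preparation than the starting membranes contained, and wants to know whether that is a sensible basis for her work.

Separate the liquid from the pellet thoroughly, because this step decides what reaches the instrument. Collagen IV released by collagenase is in the supernatant, and pouring off the supernatant removes it. The student's expectation is sound.

The same expectation would mislead her if she analyzed everything in the tube. When isolated retinal vascular basement membranes are treated with collagenase and then trypsin, and the whole digest is injected, collagen IV remains a leading component, at roughly an eighth to a fifth of matrix peak area. Cutting the protein does not by itself make it a minor hit. Her protocol, however, physically removes the released material, and her question concerns only what stays behind. She can follow the ordinary procedure.

1. Suspend the washed membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C. Continue if material is still dissolving.
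2. Centrifuge, remove the supernatant, and wash the pellet with PBS to clear trapped liquid.
3. Resuspend the pellet and reduce it with 10 mM DTT for 1 hour at 37°C. Alkylate with 50 mM iodoacetamide for 15 minutes at room temperature.
4. Digest overnight with sequencing-grade trypsin at 37°C. Check for residue by centrifugation and microscopy, since anything still undissolved will be missing from the list.
5. Desalt the peptides and inject equal amounts in triplicate.
6. Search with trypsin specificity and rank the proteins by peak area.

Some collagen IV may remain in the deposits, so detecting it is no sign of failure. A weak signal is equally unsurprising and says nothing about how much the intact vessels held. She should proceed as planned and report the result as the composition of the collagenase-resistant fraction.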